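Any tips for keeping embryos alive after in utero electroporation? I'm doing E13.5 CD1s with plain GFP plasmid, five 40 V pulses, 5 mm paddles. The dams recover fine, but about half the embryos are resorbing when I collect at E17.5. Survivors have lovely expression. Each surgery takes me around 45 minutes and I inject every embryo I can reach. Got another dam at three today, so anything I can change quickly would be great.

For three o'clock, drop to about 33 to 35 V and aim to close within 25 to 30 minutes, even if that means injecting only six to eight embryos. Long exposure and handling are my first suspects, with voltage close behind, and your strong expression suggests you have room to back off. Keep five pulses, 50 ms each, about a second apart.

Bring out one horn at a time, drip 37°C saline on it constantly and keep the dam on a heat pad. Skip the embryo nearest the cervix on each side and any that need much turning. Hold the wet paddles lightly across the head, clear of the placenta and heart. Use a fresh, fine needle and inject no more than 1 µl in a single pass, since leaking amniotic fluid costs embryos. Loading needles before you induce saves useful minutes.

Sketch which embryos you treated so the skipped ones serve as controls at E17.5. If those die too, look at exposure time, temperature and twisting of the horns as you replace them. If only treated ones die, give a few injection alone next time to separate needle damage from current, and try 30 V if those survive. Around 80% survival is a reasonable target.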